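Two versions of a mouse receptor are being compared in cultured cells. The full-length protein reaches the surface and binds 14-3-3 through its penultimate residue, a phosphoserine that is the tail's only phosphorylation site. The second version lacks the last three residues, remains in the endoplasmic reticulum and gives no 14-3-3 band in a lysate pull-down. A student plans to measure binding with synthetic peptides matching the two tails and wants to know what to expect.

A lysate pull-down reflects both how much of a tail is phosphorylated and how tightly the phosphorylated form binds. With partner in excess at concentration P, occupancy is about f × P/(Kd + P), where f is the phosphorylated fraction.

**1. Could the missing band conceal a tail that binds well as a synthetic peptide?**

That happens when a mutation keeps the serine but alters a neighbour, as when only the residue after it is deleted. Phosphorylation and affinity can then both fall moderately, and supplying the phosphate by synthesis reveals the remaining binding. Here, however, removing three residues takes away the penultimate serine itself, and the tail has no other site. There is no phosphate for synthesis to restore. The ordinary reading is right, and the student should expect no measurable specific binding. Scaling from the parent's Kd would be inappropriate.

**2. How should the student confirm this?**

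First, obtain three labelled peptides: the phosphorylated parent, the unphosphorylated parent and the truncated tail. Next, hold each at about 10 nM and titrate a strongly binding isoform, such as gamma or eta, from 1 nM to about 100 µM. Read fluorescence polarization for all three in the same buffer. Fit the phosphorylated parent to signal = baseline + amplitude × P/(Kd + P), and repeat with extra points around the fitted Kd. Finally, compare the truncated tail with the unphosphorylated control. A slight rise shared by both at the highest concentrations is not evidence of a working motif.

**3. What should the report say if the truncated tail gives a flat curve?**

Provided that the phosphorylated parent binds, showing that the protein is active, it should state that no binding was detected up to the highest concentration tested. It should give no fitted Kd for the truncation. Loss of the site explains the missing band, and a comparison of kinase rates is unnecessary.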